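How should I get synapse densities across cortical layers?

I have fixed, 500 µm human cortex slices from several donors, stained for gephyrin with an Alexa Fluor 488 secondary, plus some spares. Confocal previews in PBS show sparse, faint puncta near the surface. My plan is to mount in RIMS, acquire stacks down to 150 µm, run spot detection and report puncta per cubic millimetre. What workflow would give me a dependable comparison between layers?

Settle the mounting medium first, because it determines which puncta you can count. RIMS is about 80-88% w/v iohexol, also sold as Histodenz. Like related iodinated contrast agents, iohexol dims xanthene dyes such as yours, and higher concentrations cost more signal. A layer with fainter puncta could then appear to have fewer synapses. Antifade is unlikely to help, as the loss does not appear to come from faster bleaching.

Try OPTIClear, which replaces much of the iohexol with other solutes and still reaches a refractive index of 1.47-1.48.

1. Dissolve 3.2 g iohexol, 2.0 g N-methylglucamine and 2.05 mL 2,2'-thiodiethanol in a little water. Bring the pH to 7-8 with hydrochloric acid and the volume to 10 mL.
2. Record identifiable fields from washed spare slices in PBS.
3. Put one spare in at least three tissue volumes of OPTIClear and rock it gently at 37 °C for about six hours. Equilibrate another in RIMS.
4. Mount each in its incubation solution and revisit those fields with identical settings.
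5. Calculate retention = (signal in medium − background in medium) / (signal in PBS − background in PBS). Use superficial puncta, where better transparency is least likely to hide dimming.
6. Check signal against background at 150 µm, and repeat after your expected wait for the microscope. Pick the brightest medium that works at that depth.
7. Give every slice that medium and the same immersion time. Image promptly and return slices to PBS, because signal declines during long storage in the medium.
8. Detect spots using consistent criteria, divide by the sampled volume over matching depths, and compare layers within each donor.

Do run the spares. OPTIClear still dims Alexa Fluor 488 compared with PBS, and its benefit for sparse puncta is an extrapolation. For future staining, consider Alexa Fluor 647, which is not a xanthene and avoids much of the autofluorescence.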